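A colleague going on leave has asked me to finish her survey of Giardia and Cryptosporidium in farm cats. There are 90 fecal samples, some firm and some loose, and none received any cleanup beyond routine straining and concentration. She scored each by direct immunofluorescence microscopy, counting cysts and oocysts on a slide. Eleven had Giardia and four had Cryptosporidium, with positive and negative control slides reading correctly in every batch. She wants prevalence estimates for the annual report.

Do I need to redo any sample preparation? I remember that surveys of cat stool can undercount these parasites when feces go directly into a magnetic-bead extraction. Substances carried into the DNA slow the PCR, whatever the stool's consistency, and a chloroform:methanol wash ahead of lysis can reduce that interference.

Her results, though, come from looking at antibody-stained cysts and oocysts. Nothing was extracted or amplified, so there was no polymerase to inhibit. The wash is meant to prepare solids for DNA extraction, and I have no reason to expose microscopy specimens to it. Her routine preparation suits the test, and the control slides show that the staining worked.

I can go on with the ordinary calculation. Giardia prevalence is 11 of 90, or 12.2%, and Cryptosporidium prevalence is 4 of 90, or 4.4%. I will add confidence intervals, allowing for clustering if several cats share a farm. The report will name the detection method and carry the usual note that a single stool can miss intermittent shedding.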